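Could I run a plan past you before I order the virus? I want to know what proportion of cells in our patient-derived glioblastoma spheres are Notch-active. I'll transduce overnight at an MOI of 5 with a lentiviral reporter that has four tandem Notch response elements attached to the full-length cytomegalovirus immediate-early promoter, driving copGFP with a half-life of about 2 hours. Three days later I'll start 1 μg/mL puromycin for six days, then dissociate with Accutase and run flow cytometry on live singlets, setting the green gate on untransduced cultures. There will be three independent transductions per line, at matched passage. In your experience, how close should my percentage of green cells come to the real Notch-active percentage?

Let me think about what turns this reporter on. Response elements only report a pathway when they sit next to a minimal promoter that is nearly silent by itself. The full-length CMV immediate-early promoter includes its own strong enhancer, so it will drive copGFP with or without Notch. Four Notch elements might shift the brightness somewhat, but they won't make expression conditional.

Would the short half-life rescue it? It lowers the signal, but continuous CMV transcription should still put most cells above a gate set on untransduced cultures. Puromycin then removes the cells lacking the vector, and your three transductions will simply reproduce the same bias. Any dark cells could reflect silencing or weak integration sites.

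So I'd expect most surviving cells, possibly nearly all, to be green whatever the real Notch-active percentage is, which probably means a large overestimate. Order the version with a minimal CMV or TATA promoter instead, and confirm that its signal falls with a gamma-secretase inhibitor and is absent when the response elements are mutated.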